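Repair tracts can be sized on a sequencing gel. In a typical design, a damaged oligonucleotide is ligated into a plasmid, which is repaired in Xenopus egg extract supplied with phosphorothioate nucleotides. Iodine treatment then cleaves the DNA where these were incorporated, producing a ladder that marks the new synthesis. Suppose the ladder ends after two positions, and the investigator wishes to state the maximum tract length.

The ladder describes only relaxed DNA, because that is what ligation produces. In egg extract, negative supercoiling can turn tracts longer than two nucleotides from a rarity into the majority, and changing the detection chemistry cannot recover tracts that were never made. Before stating a maximum, incubate one portion with gyrase and ATP for roughly three hours at 37°C, and another without enzyme. Repurify them, verify supercoiling on a gel lacking intercalator, and compare their ladders after parallel repair. This effect rests on little evidence, so report both outcomes with their topologies.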